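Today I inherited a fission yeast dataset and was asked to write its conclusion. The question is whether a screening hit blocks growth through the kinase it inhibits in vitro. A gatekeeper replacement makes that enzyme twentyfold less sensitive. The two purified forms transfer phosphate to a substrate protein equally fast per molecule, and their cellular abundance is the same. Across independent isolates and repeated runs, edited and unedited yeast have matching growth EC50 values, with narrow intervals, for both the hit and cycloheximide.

An EC50 ratio reflects everything a mutation changes, including the enzyme's activity. When a gatekeeper replacement weakens a kinase, cells may depend more on a backup, and a drug that hits the backup can mask resistance. Here, substrate phosphorylation and abundance are intact, so the yeast have no deficit to make up.

I'll therefore read the data in the ordinary way, reporting EC50(edited)/EC50(unedited) with its interval from the log ratios. It sits at one despite a resistant enzyme, so I'll write that the hit probably limits growth through another target.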